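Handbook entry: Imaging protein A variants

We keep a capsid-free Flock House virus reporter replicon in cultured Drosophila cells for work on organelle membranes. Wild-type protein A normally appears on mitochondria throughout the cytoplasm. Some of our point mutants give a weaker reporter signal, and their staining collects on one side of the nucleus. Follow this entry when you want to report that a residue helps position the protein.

Image your variant in replicating cells beside equally impaired, unrelated mutants.

1. Choose preferably two controls altered in a functionally separate region, because comparison with wild type alone confounds mutation with low replication.
2. Confirm similarly reduced replication and protein at imaging, since either could affect staining.
3. Compare patterns. Normal-looking controls mean low replication alone is insufficient, while shared changes leave specificity unproven.
4. Recheck any plasmid result, normal or abnormal, during replication, because the systems can disagree.

The evidence comes from hepatitis C and varies between labs, so verify it in independent fly cultures.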